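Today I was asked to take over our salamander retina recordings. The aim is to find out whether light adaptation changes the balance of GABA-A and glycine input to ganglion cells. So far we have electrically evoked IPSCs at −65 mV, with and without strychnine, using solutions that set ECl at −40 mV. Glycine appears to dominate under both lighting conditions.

I can't tell yet whether GABA is weak or merely near reversal. Despite dialysis, these receptors' reversals can differ by 10–15 mV and undershoot calculated ECl by up to about 30 mV.

I need voltage series in every cell, before and after strychnine, with gabazine confirming the remainder's identity. After correcting voltages, I'll subtract to recover the glycine curve, take both components' slopes at −60 mV, and compare g_GABA/(g_GABA + g_gly) between lighting conditions. The evidence is inconsistent and may not extend to retina, so I'll check whether my two curves actually reverse apart.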